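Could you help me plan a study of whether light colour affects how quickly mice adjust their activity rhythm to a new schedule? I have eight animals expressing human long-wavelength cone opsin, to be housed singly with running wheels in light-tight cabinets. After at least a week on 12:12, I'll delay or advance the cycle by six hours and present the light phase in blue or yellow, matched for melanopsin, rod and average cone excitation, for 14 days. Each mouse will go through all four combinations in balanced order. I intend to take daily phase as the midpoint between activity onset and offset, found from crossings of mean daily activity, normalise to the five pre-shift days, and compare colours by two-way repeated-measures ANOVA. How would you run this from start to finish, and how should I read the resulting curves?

Onsets and offsets can shift at different rates, but both colours are scored identically within each mouse and direction. Their midpoint simply averages the two, so unequal rates cannot create a colour difference by themselves. Keep it as your marker.

Verify the spectra at cage level, confirm stable entrainment under the same baseline light before every shift, record 14 days, and subtract each five-day baseline mean. Analyse advances and delays separately, with colour and day as repeated factors and a sphericity correction. Curves should approach six hours, usually sooner for delays. An earlier approach under one colour, supported by a colour effect or colour-by-day interaction, means faster adjustment of the activity rhythm.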